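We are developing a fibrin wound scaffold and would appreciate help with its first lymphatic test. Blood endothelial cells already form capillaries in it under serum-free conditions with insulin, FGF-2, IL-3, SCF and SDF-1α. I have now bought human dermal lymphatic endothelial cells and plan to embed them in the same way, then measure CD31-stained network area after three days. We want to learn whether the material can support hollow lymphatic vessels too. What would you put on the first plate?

Change the medium before judging the scaffold. With those five factors alone, lymphatic cells largely stall as cords that seem to break down, so you could reject a perfectly good material.

Embed passage 3–9 cells in your fibrin, starting at 2 million/mL. Prepare Medium 199 with Reduced Serum Supplement II for insulin, 40 ng/mL each of SCF, IL-3 and SDF-1α, and 50 ng/mL FGF-2. Most importantly, add 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin, and feed as soon as the gel sets. These drugs are thought to restrain contraction and regression. They promote lumen-bearing networks in fibrin as well as collagen, with no VEGF-C or phorbol ester.

Alongside, run fibrin without drugs and, as a reference, 2.5 mg/mL collagen I with drugs. Refresh each medium on day two and fix on day three. Examine confocal cross-sections for lumens before measuring area at predefined locations.

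The evidence is mostly qualitative and from a single group. Test longer culture and drug withdrawal separately before claiming durable vessels.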